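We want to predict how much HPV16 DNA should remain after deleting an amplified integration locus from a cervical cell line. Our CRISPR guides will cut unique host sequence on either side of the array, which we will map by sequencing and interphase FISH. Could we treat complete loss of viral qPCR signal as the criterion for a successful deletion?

Best answer: The usual calculation places every viral copy at the mapped locus and predicts zero afterward, but it overlooks any separate virus-only array. You could reject correctly edited cells. W12 subclones carry both arrangements even with a single major breakpoint pair, a single prominent focus and equal viral and flanking copy numbers.

Characterize the parental culture first. Do fiber-FISH with viral and flanking probes on counterstained DNA, and include fibers lacking the flank. Long continuous viral stretches reveal virus-only arrays, while spaced signals reveal alternating repeats. Don't convert their frequencies into a prediction.

Next, Southern-blot the sequenced passage against a diluted viral standard, using full-length viral probe. Check for episomes with a non-cutter. Separately, use a single-cutter whose junction products differ from genome length. If those products carry fraction f of the signal and the total is N, roughly N × (1 − f) copies per cell lie outside the alternating repeats.

Neither assay places those copies inside or outside your cuts, so call deletions by sequencing the new host-host junction and confirming loss of the mapped virus-host junctions.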